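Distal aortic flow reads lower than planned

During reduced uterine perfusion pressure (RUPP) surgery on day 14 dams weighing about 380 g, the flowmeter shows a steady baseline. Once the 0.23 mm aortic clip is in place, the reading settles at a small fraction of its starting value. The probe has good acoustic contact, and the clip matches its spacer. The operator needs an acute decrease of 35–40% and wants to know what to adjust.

The likely cause is the gap itself. Standard 0.20–0.23 mm clips are close to occlusive on placement, and a loss of about 85% is to be expected at 0.23 mm. The familiar 40% figure does not apply to aortic flow at this moment. Perfusion pressure is a separate quantity, and later tissue flows probably benefit from compensation. Fitting another clip of the same size will not help.

1. Confirm that your specification concerns aortic flow immediately after clipping. Accept a published size only if its vessel, quantity and timing agree with yours.
2. Switch to a gap near 0.43 mm (0.017 inch). Support for this value is limited and dated, so have 0.38 and 0.48 mm spacers made as well.
3. Test it in pilot dams, with the transit-time probe distal to the clip on the segment between the renal arteries and the iliac bifurcation.
4. Log a ten-minute baseline and five minutes of restricted flow without altering anesthesia.
5. Find each dam's reduction from 100 × (1 − flow after / flow before). For example, a baseline of 14 ml/min should fall to 8.4–9.1 ml/min.
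6. Correct an excessive drop with a slightly wider gap and an inadequate drop with a slightly narrower one. Do not scale the gap proportionally, as the relationship is nonlinear. Recheck after any change in dam size or clip design.
7. Monitor hindlimbs, fetal viability and arterial pressure after surgery. Conventional clips paralyze the hindlimbs in somewhat under one in ten dams, and the full procedure can eliminate more than half a litter. A wider gap may not produce equal hypertension.

When the goal is to reproduce conventional RUPP, leave the gap alone and report severe restriction. When only the uteroplacental supply needs restricting, consider replacing the aortic clip with 0.10 mm clips on both uterine and both ovarian arteries. That preserves aortic flow and raises pressure similarly, but fetal loss stays high, and proteinuria and fetal growth restriction may not appear.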